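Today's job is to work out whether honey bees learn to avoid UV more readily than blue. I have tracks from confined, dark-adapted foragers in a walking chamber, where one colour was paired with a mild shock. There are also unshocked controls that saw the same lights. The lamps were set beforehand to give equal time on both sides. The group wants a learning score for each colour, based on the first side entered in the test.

Ordinarily I'd subtract 50% from each avoidance rate, but equal time doesn't guarantee equal first choices. UV seems to hold bees longer, so matching time tends to dim it until only about a third enter it first. Bees that learned nothing would appear to avoid UV, while blue learning would be understated.

That fraction may differ here. I'll measure it in the equally exposed controls, subtract their avoidance rate for each colour, and separately compare occupancy second by second. For future runs, I'll calibrate on first entries within the test window and verify the balance with fresh bees.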